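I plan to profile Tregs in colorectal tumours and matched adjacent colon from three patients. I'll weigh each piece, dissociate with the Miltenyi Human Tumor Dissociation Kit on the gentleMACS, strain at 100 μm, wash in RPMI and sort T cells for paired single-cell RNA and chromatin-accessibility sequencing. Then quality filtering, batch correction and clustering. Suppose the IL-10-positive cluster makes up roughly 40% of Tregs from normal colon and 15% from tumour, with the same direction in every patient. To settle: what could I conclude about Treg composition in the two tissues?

If this result proved wrong despite good viability, clean sequencing and agreement between patients, I would look first at dissociation, because none of those checks sees the cells left on the strainer. Fibrous tumour and normal mucosa digest differently, and the same bias could recur in every patient. However, poorer overall recovery from tumour would not change the proportions within Tregs. To turn 40% into 15%, the odds of recovering an IL-10-positive Treg rather than another Treg would have to differ nearly fourfold between tissues. That means selectively losing about three quarters of that subset from tumour alone. These are similarly sized lymphocytes that receive the same digestion and pass easily through a 100 μm mesh, so modest bias is plausible, but bias that large is unlikely.

The other step I would examine is the warm incubation, which can alter cytokine and stress transcripts and so change how cells are labelled. That would matter most if you classified cells by IL10 reads alone. A cluster supported by a broader expression programme and matching chromatin accessibility is much harder to create during a digest. You can check in the data you will already have that its markers go beyond FOS, JUN and heat-shock genes, and that it appears within each patient before batch correction.

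You could reasonably conclude that Treg composition differs between the tissues in these three patients. The IL-10-positive subset is relatively enriched in adjacent colon, at about 2.7 times its share in tumour, while tumour Tregs are shifted towards IL-10-negative states. This is a statement about proportions, since a tumour with many more Tregs could hold just as many IL-10-positive cells per gram. Your tissue weights and cell counts will give a rough estimate of that, while the subset's effect on tumour growth would need a functional experiment.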